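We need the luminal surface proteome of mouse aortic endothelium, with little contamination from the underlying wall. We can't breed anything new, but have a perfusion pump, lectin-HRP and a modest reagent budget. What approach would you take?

I'd perfuse the lectin-HRP and label with membrane-impermeant biotin-XX-tyramide, piloting these conditions:

1. Flush out blood, cannulate the thoracic aorta and tie off branches, keeping pressure physiological.
2. Introduce lectin-HRP at 10 to 20 µg/mL for 10 minutes, cold to limit uptake, then wash.
3. Perfuse 100 µM probe with 1 mM peroxide for one minute.
4. Quench with 10 mM ascorbate, 5 mM Trolox and 10 mM azide.
5. Strip the fat, lyse in SDS and enrich on streptavidin, initially pooling three to five aortas per replicate.

Include controls without lectin-HRP, and check sections for biotin confined to the CD31-positive layer before paying for proteomics. Even with clean controls, excess radicals may label matrix micrometres away. If biotin lies deeper than the lectin, titrate the probe towards 10 µM or quench after 15 seconds. If the lectin binds poorly, briefly perfuse sulfo-NHS-LC-biotin at 0.5 mg/mL, accepting more subendothelial labelling.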